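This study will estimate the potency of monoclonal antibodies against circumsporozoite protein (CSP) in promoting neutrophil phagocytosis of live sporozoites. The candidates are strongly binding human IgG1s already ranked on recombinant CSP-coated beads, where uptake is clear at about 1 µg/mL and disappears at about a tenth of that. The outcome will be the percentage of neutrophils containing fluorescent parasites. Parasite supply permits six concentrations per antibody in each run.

**Dose range.** Titrations will center on low ng/mL concentrations, running fivefold from 125 to 0.04 ng/mL. The bead range will not be reused, because live sporozoites can be efficiently opsonized well below the bead detection limit. Microgram doses would probably overshoot the informative range and could mix direct killing with uptake.

**Measurement.** Approximately 10,000 sporozoites from one source will receive antibody for 25 minutes at 37°C, followed by centrifugation with 10,000 neutrophils and a second 25-minute incubation. Volume and parasite count will be fixed so that antibody depletion is comparable.

**Controls.** Uptake will be assessed against antibody-free wells. Supply permitting, we will verify IgG coating, top-dose viability without neutrophils, and loss of uptake with an N297G variant.

**Decision rules.** The starting range is extrapolated from sparse evidence. Uniformly high responses will trigger lower doses, while responses still rising at the top will trigger higher doses with viability monitoring. EC50 values will be fitted only after the midpoint has been bracketed and sampled more closely. Bead results will inform ranking only.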